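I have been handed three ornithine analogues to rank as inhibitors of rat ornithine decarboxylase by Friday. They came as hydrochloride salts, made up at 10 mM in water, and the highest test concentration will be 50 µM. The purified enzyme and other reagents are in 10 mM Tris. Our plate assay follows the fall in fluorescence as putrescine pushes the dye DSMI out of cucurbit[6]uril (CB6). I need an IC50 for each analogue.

Most people would put enzyme, inhibitor and reporter in one well, add ornithine and record continuously. Is there any reason for me not to?

That arrangement fails when compounds bring DMSO with them. DMSO competes with the dye for CB6, and a routine 0.5% removes most of the signal, in matched controls as well. I would then need to get down to roughly 0.005% at detection, perhaps by diluting a separate reaction into the reporter. My top dose is also a 0.5% addition, but the stocks are in water, and everything else is in Tris. No DMSO reaches the plate. A dilution step would only cost me sensitivity, so I will use continuous traces.

1. I will dilute each analogue serially in water and add equal volumes to the wells, giving the uninhibited controls water alone.

2. I will read the reporter with and without saturating putrescine to establish the available signal range. Intermediate standards containing my working ornithine concentration will let me convert fluorescence to product.

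3. I will include the usual enzyme-free wells for each analogue, with and without a putrescine spike, because a test compound can itself bind CB6.

4. I will preincubate enzyme, cofactor, reporter and analogue for a fixed time, then start the reactions with ornithine. Its concentration will be the same throughout, since extra substrate makes competitive inhibitors look weaker.

5. I will record replicate traces and take initial rates from the early, linear part of product formation, correcting for any drift in the enzyme-free wells.

6. I will divide each rate by the uninhibited rate, fit the dose-response curves and report the IC50 values with the substrate concentration and preincubation time.

Provided the ordinary controls behave, I can read a falling signal as activity and a bright, steady one as inhibition.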